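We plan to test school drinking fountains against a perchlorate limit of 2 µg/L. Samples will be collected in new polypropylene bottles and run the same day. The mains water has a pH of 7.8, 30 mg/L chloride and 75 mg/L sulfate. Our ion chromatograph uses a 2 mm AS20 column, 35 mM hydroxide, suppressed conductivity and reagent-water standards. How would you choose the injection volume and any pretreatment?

Many people would worry about losses in storage, but same-day analysis puts that aside. I would look at how much other material you must load to see so little analyte. Scaling up a crude sample scales up its interferences, while the standards reveal nothing wrong. An enzyme assay for a diatom sugar polymer can fail altogether in concentrated culture medium, possibly because other polymers are concentrated too.

In your water, the major anions produce a large peak with perchlorate perched on its tail. The resulting distortion could make a failing fountain look acceptable, with excellent repeatability.

Near 1 µg/L, ordinary tap water can give results 30–50% too low. The bias eases at higher concentrations but grows with injection volume, so don't simply fit your largest loop. Results elsewhere are mixed, and you should establish your own. Spike similar perchlorate-free water at 2 and 5 µg/L, then inject 500, 700 and 1000 µL alongside equal clean standards. Pick a volume that quantifies reliably below your limit and recovers 85–115%. If none does, remove sulfate, chloride and carbonate with barium/silver/hydrogen cartridges, and repeat the blanks and spikes. Confirm any fountain reading just under 2 µg/L by matrix-matched calibration or mass spectrometry.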